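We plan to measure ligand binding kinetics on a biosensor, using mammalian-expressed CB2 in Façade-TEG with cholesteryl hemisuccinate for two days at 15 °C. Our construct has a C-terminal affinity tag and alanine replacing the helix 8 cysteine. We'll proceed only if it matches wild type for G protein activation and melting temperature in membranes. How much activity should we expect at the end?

The obvious fear is that a helix 8 mutation spoils signalling, but your activation test covers that. I'm more interested in the change of medium between qualifying the protein and using it. A stabilizing feature can be dispensable in one medium and essential in the next, so its loss passes inspection. Here a normal membrane melt could make you too optimistic, and late injections onto a dying surface could look like poor binders.

That cysteine carries palmitate, which may tether the tail to the micelle. Without the site, CB2 looks normal in membranes but purifies as fragile as bacterially made receptor. You could lose most of the activity, against roughly a fifth for wild type. Conversely, a nearby cysteine mutant looks poor in membranes and holds up in detergent.

Purify wild type and every functional alternative into identical running buffer, and rank them by activity retained at 40–42 °C. Confirm the acylation site by tandem mass spectrometry without reducing agents, keep that cysteine, and test your choice for the full two days at 15 °C.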